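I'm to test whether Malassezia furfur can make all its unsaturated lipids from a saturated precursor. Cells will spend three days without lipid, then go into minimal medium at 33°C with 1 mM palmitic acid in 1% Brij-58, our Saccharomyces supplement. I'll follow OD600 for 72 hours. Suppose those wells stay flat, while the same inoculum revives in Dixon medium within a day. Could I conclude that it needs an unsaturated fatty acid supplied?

The obvious objection is that starvation killed the cells, but prompt recovery in Dixon medium would dispose of that.

What bothers me more is that the nutrient arrives in a vehicle chosen for a different organism. A growth test judges nutrient and vehicle together. If the vehicle doesn't suit the new species, the nutrient takes the blame, and a rich-medium control can't reveal the mistake because it leaves the vehicle out.

Here that vehicle is Brij-58, and its record is known. It works for Saccharomyces fatty acid synthase mutants, yet starved M. furfur won't grow in it on either palmitic or oleic acid at 1 mM. Whether it inhibits the cells or withholds the lipid is unknown, and going as low as 0.001% doesn't help. Weak growth in older Brij methods may have come from carried-over lipid. My flat wells would therefore say nothing about desaturation, and I'd be reporting a requirement that the assay had created.

I'll use Tergitol NP-40, which is a different product from Nonidet P-40. I'll warm 10 mM palmitic acid into 10% Tergitol, filter it, rewarm it before use, and dilute it tenfold into the medium. Beside it I'll run oleic acid prepared the same way and 1% Tergitol alone, each with a cell-free blank. I expect comparable growth on the two acids and none on the detergent by itself.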